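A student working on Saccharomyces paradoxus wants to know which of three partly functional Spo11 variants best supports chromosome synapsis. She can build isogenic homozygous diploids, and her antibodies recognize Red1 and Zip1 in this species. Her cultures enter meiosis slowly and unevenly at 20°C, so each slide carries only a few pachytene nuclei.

**What is wrong with the customary enrichment, deleting NDT80?** Prolonged arrest can turn rare synapsis into nearly universal synapsis, probably through continued break formation.

**Would equal arrest times make the comparison fair?** No. Some weak alleles recover greatly and others hardly respond, so the wrong variant could win. This knowledge comes from S. cerevisiae; parallel arrested cultures would test it in her species.

**How should she match stages?** She should sample NDT80 cultures over time and, at each strain's prophase peak, score 100 or more Red1-positive nuclei for the proportion showing multiple Zip1 lines.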